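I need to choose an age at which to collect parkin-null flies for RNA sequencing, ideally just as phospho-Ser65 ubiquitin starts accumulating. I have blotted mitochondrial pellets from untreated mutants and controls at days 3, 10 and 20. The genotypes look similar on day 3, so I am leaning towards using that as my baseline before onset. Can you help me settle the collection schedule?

Calling day 3 a baseline would probably label already affected flies as unaffected. Parkin nulls of that age normally show abundant pS65-ubiquitin in whole-animal lysate. Mitochondrial pellets largely miss it, apparently because the enlarged, ruptured organelles bearing it end up elsewhere during centrifugation. Exactly where is uncertain.

Repeat the time course before booking sequencing, adding earlier ages and matched controls throughout. Bead-beat 5–20 intact flies in 180 µL of cold RIPA with protease and phosphatase inhibitors, then leave them on ice for 10 minutes. Clear at 21,000 × g for 5 minutes, respin 90 µL for 10 minutes, and retain 50 µL. Run 30 µg and divide the signal by total-protein staining, using Pink1 nulls to identify nonspecific bands.

Schedule sequencing around the first age at which mutants reproducibly exceed controls. If newly emerged adults are already positive, look at earlier developmental stages. Describe your baseline as preceding detectable accumulation, since an empty lane can conceal trace amounts.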